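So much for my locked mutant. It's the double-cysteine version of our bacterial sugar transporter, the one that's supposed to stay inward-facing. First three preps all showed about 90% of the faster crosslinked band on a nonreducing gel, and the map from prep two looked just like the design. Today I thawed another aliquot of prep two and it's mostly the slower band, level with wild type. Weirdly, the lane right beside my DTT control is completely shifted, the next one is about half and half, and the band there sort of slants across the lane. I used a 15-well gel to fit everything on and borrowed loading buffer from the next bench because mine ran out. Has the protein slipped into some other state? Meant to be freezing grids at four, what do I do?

Your mutant is probably still locked. A shift that fades with distance from the DTT lane, with a slanting band, strongly suggests DTT diffusing between those narrow wells. The borrowed buffer may also contain reductant.

- Rerun the same aliquot now in fresh, nonreducing loading buffer, leaving the DTT control off or at least three lanes away.
- Treat the gel sample with 20 mM NEM for ten minutes before adding SDS to prevent disulfide scrambling.
- Run a distant lane in the borrowed buffer, without NEM, to test that too.

Keep the rest on ice, and freeze at four if the fast band returns. If it stays slow, use a verified aliquot of another prep, or reoxidize with 0.1 mM copper phenanthroline for 20 minutes, desalt and recheck.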